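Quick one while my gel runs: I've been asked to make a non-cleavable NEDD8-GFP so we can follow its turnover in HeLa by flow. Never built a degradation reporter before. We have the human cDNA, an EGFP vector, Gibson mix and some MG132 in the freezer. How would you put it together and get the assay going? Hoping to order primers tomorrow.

I'd fuse NEDD8 residues 1 to 76, carrying G76V to block cleavage, to the N terminus of EGFP. Leave off the precursor's last five residues and stop codon, add a Kozak sequence, and replace EGFP's start codon with a flexible linker of 10 to 15 residues. Don't skip the linker: a direct fusion can be nearly dark in mammalian cells, probably from poor folding, so flow misses its accumulation. Put the mutation and linker in your primers, with 20 to 25 bp Gibson overlaps.

Build a cleavable, wild-type version alongside as a stable control. Ub-G76V-GFP from Addgene makes a good positive control, and adding IRES-mCherry lets you correct for expression.

Transfect about 500 ng per well of a 12-well plate. The next day, give 10 µM MG132 or DMSO for 4 to 6 hours, then collect at least 10,000 live, transfected singlets, with untransfected and single-color controls. MG132 may rescue only partly, so order the ubiquitin E1 inhibitor MLN7243 too (10 µM, 2 to 3 hours). For half-life, add 50 µg/ml cycloheximide with and without MG132, and sample at 0, 15 and 30 minutes, then 1, 2, 4 and 6 hours. Compare background-subtracted medians, and move to a stable pool if transients are too variable.

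Run an anti-GFP blot on that first experiment, expecting the fusion near 36 kDa. Substantial free GFP at 27 kDa suggests cleavage, so try deleting both terminal glycines. If the fusion gains severalfold less fluorescence per unit of accumulated protein than Ub-G76V-GFP, try another linker, then superfolder GFP.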